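Dear colleague,

Cell biologists tend to trust that a colony-forming cancer line will grow in soft agar so long as the agar holds full serum. But several earlier days on reduced serum can leave the wells almost bare. The cause is unknown, and restoring serum for the assay doesn't undo it.

Yeast workers meet a similar surprise with ADH2, a promoter that is powerful in ethanol-grown cells. In minimal medium it does little when cells come to ethanol after using up their glucose, perhaps because protein synthesis has dwindled. In each case the present conditions look right, and the preceding ones spoil the response.

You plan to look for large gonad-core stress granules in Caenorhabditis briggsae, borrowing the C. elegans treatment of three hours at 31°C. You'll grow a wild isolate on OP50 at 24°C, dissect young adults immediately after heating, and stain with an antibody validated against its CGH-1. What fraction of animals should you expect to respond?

You are importing a test without the life that preceded it, and responsiveness is partly built during that life. Your growth temperature stands where the serum and glucose histories stood. If it dampens the response, you could mistake husbandry for a species difference.

In C. elegans, rearing at 24°C instead of 20°C takes large core granules from most animals to very few, possibly by acclimation, while oocytes still respond. For C. briggsae this is only a suspicion, so I can't give you a fraction. Split one batch of eggs between 20°C and 24°C, match the adults by stage, and heat them together with C. elegans raised at 20°C as a positive control. Score cores and oocytes separately. If the cooler cohort responds better, adopt 20°C from hatching.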